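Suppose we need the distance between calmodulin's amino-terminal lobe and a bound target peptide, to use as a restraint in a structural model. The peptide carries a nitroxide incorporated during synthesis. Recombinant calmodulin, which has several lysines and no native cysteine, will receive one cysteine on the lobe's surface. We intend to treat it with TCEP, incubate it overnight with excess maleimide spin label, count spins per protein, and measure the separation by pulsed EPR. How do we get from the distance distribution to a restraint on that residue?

Begin with what contributes to the signal. Every attached nitroxide within range of the peptide's spin adds its own distances, so approximately

P(r) = f × Pcys(r) + (1 − f) × Pamine(r),

where f is the fraction of protein-bound label on the cysteine. The restraint requires f close to one. Spin counting gives only total label per protein, which says nothing about f.

Next, consider what sets f. A cysteine tied up in a disulfide dimer cannot react with maleimide, and TCEP does not always release it. The dimer of cytochrome b5 T70C survives TCEP, possibly owing to the treatment conditions, yet 10 mM DTT reduces it. Meanwhile, excess maleimide left overnight attaches to lysines and the amino terminus even when no thiol is available. If this calmodulin mutant also stays dimeric, we could obtain a strong signal and normal peptide binding with f near zero.

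The preparation must therefore supply free thiol, limit the reaction with amines, and establish f independently.

1. Save an untreated aliquot, and reduce the rest with 10 mM DTT for 30 minutes at room temperature.
2. Desalt thoroughly. Leftover DTT consumes maleimide and can also reduce the nitroxide.
3. Set aside a desalted aliquot and immediately give the remainder fivefold spin label for two hours at room temperature, as a starting condition. Treat cysteine-free calmodulin identically, then remove free label from both.
4. Run the two aliquots on a nonreducing gel. The reduced one should be essentially all monomer, without a band at twice the mass.
5. Confirm that the cysteine-free protein carries almost no spins. If the mutant labels poorly, revisit reduction and desalting without adding label or time.
6. Digest with trypsin and use tandem mass spectrometry, allowing the label and its hydrolyzed form on cysteine, lysine and the amino terminus.

When mapping places the label on cysteine alone, take P(r) as Pcys(r) and enter the restraint in the model.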